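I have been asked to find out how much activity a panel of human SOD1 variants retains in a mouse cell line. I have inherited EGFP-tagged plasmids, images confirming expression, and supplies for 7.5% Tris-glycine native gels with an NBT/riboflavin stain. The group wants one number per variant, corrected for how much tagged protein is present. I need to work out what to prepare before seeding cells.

My biggest decision is the tag. Reusing the plasmids would save time, but SOD1-EGFP barely separates from mouse SOD1 on these gels. Extra mass guarantees nothing when charge and shape also govern migration. Host clearing would enter my numerator with no matching fluorescence, making weak variants look healthier. I will build tdTomato fusions and save EGFP for pictures and denaturing immunoblots.

1. I will transfect wild type and each variant, with inactive G85R and untransfected controls. For treatments, including 0.5 µM CuATSM on wild type as a positive control, I will pool and replate each construct's cells after six hours.
2. At about 48 hours, I will lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors, and spin out debris.
3. I will cast a 4.5% stack over a 7.5% resolving gel, both pH 8.8, and run native samples at 4°C, using 60 V for 30 minutes and then 125 V for 2.5 hours.
4. I will scan for tdTomato, stain that same gel with NBT/riboflavin, and align the images.
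5. Because the case for tdTomato is qualitative and comes from a single cell line and gel system, I will verify separation myself. Any clearing at fusion positions in either negative control means changing gel percentage or run length. A dilution series will identify a loading where both signals are linear.
6. I will assign monomer, dimer and oligomer bands. Even wild type may be only around 60% dimer, and mutants can be largely monomeric, so counting only dimers could miss most of the protein.
7. I will calculate background-subtracted fusion clearing over corresponding fluorescence, omitting the mouse band and using the same species throughout. I will normalize to that gel's wild type and list dimer fractions separately.

I will label the result activity per soluble fusion. It varies with copper loading, so I cannot call it intrinsic catalysis.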